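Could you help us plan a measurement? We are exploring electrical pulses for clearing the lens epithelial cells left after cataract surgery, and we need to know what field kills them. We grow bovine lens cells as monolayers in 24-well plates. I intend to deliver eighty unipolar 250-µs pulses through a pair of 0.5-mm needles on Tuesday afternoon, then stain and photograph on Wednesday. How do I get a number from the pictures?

You can match the edge of the dead zone to a simulated field, but change your cathode and your schedule first.

Lethal trains with pulses from about 100 µs upward can sheathe a slender cathode in bubbles. Current then takes paths the simulation doesn't include, even near the anode. Neither the size nor the local direction of that error is known, so you need to prevent it. Start with a cathode 1.2 mm across, keep the 0.5-mm anode, and set their centers 2.2 mm apart. Watch your most intense train, and redo any exposure that bubbles after adjusting the setup.

Next, model those electrodes with your well and fill height at 1 V. Extract the field about 5 µm above the plastic.

Treat the cells in well-buffered medium, for example with 25 mM HEPES. Adjust the voltage until killing extends 0.3–1 mm from the electrode. A thermochromic sheet beneath the tips will reveal heating.

Add propidium on Tuesday, 2–4 hours after pulsing. By Wednesday, dead cells may have lifted off and neighbors filled the margin, making the cells seem more resistant. Losing 20% of the radius raises the estimate by roughly 25%. Don't stain within minutes either, since recoverable cells still admit dye. Lens cells might die slowly, so stain separate wells at intervals out to 24 hours and adopt the time when the lesion is largest after resealing.

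In each picture, measure the distance r from the anode's center to the edge, square to the line connecting the electrodes. Skip the cathode, where the sheet can peel. Your threshold is V × e(r), with V the delivered voltage and e(r) the modeled field per volt.

Reports from other groups are mixed, and support for the wider cathode is only qualitative, so test your result at a second voltage. The edge should shift while the threshold holds. The value covers only your pulse length, count, and rate, and needs separate validation in lens tissue.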